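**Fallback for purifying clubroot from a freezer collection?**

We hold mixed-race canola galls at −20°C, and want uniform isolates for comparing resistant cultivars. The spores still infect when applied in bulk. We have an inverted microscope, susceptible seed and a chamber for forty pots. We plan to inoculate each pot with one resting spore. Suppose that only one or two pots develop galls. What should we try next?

**Best answer**

You are buying uniformity by cutting the inoculum to one individual, which also leaves it one chance to succeed. There may be a larger unit that is almost as uniform. Where an organism multiplies within separate compartments, each can fill with the descendants of very few arrivals.

For clubroot that unit is the infected root cell, where one genotype probably predominates. Single spores mostly fail even when healthy, so a poor yield could make you write off a sound collection, or spend another cycle repeating the attempt.

Use all the spores from one intact, washed cell. From fresh canola galls, this establishes in most pots and usually gives a nearly pure isolate. Frozen galls are untested, and I would suspect thawed cells of leaking, so first propagate your material on susceptible canola for about five weeks at 20°C.

Digest the fresh, chopped galls for 90 minutes in protoplast buffer with 1% cellulase and 0.5% pectolyase. Pick sharply outlined cells, and pass each through water drops until no loose spores remain. Break it gently with beads, and inoculate one pot of three seedlings. Before comparing cultivars, sequence each isolate beside its parent at 40× or more, and keep those with about 1% mixed SNP calls or less.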